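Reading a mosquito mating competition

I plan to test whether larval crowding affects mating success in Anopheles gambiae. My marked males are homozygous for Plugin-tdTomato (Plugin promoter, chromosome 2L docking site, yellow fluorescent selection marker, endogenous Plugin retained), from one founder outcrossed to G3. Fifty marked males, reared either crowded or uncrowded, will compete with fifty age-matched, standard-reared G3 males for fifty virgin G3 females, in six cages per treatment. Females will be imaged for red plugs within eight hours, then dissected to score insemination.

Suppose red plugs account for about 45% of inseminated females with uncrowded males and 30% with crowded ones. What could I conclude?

If I imagine this experiment giving me the wrong answer despite tidy cages and good insemination rates, my first suspect is the marked line. Making tdTomato, carrying the selection marker or being homozygous for DNA near the insertion could handicap these males. But both treatments use the same line against the same competitors, so a fixed cost would lower both shares. The uncrowded males also obtain 45% against an ideal 50%, which suggests any cost is small. To manufacture a fall to 30%, the transgene would have to be nearly harmless normally and substantially harmful only after crowding. I can't strictly exclude that, but I have no particular reason to expect it, and retaining endogenous Plugin makes defective plugs less likely.

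The step my controls see least well is scoring, since an inseminated female without red signal is credited to G3. Crowded males may be smaller and transfer smaller plugs, so could I be missing their matings? To turn 45% into 30%, I would have to overlook about a third of their plugs while detecting nearly all the others. Plugin is an abundant plug protein, tdTomato is bright, the males are homozygous, and eight hours is early relative to plug digestion, which takes roughly a day. A somewhat smaller plug should still be plainly red, and I can look for faint ones during the dissections anyway. Losses on that scale seem unlikely.

Provided the difference holds across the six cages per treatment, I would conclude that larval crowding reduces male mating competitiveness in this line under these cage conditions. The marked males' share falls by 15 percentage points, or a third, and their success relative to G3 falls from about 0.82 to 0.43, roughly halving. This measures matings won, and leaves open whether size, vigour or maturation explains the loss.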